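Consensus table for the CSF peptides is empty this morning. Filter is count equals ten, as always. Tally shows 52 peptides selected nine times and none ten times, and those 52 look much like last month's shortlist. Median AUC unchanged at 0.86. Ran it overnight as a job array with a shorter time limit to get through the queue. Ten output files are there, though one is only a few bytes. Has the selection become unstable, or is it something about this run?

It's almost certainly this run. The tiny file probably comes from a task killed at the shorter time limit, leaving only nine splits to vote. That explains why 52 familiar peptides stop at exactly nine, and a median AUC would barely register one missing result.

Open that file and the task's log. On SLURM, run sacct -j JOBID --format=JobID,State,Elapsed,ExitCode and look for TIMEOUT. If you find a memory or disk quota error instead, fix that first. Then resubmit just that array index with the original time limit and the same seed and split, deleting the stub beforehand so the pipeline doesn't treat it as finished.

Rebuild the table with the filter still at ten. You should get most of the 52, and no more, since the last split can only remove candidates. If you need something this morning, share them as provisional, based on nine completed splits.

Before the next run, make the tally stop with an error unless it reads ten valid results, and have each task write to a temporary name and rename it only on success. A time limit of about twice the slowest task's runtime should leave enough headroom.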